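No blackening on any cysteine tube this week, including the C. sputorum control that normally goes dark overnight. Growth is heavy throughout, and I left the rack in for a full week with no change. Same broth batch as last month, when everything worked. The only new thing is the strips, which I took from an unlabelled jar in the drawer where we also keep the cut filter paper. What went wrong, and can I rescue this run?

Your strips are almost certainly plain filter paper. Heavy growth, proven broth and a failed control all point to missing lead acetate, so these results are void.

- To rescue the run, hang labelled lead acetate strips in the same tubes, clear of the broth, and reincubate. Blackening counts as positive, but white proves nothing because week-old cultures may be spent.
- Subculture into fresh cysteine broth today as well, with positive and uninoculated controls, and read daily for up to five days.
- To confirm the cause, hang an old and a new strip over fresh C. sputorum. Only the new one should darken overnight.

If you have no proper strips, soak filter paper in 10% lead acetate and dry it, wearing gloves. Treat the unlabelled jar's contents as lead waste, just in case.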